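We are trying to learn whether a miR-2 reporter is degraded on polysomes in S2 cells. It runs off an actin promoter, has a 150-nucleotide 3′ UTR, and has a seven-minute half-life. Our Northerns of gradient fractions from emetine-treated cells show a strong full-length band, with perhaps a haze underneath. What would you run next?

Emetine alone preserves polysomes, but leaves new transcripts pouring in to overshadow the fragments. Give actinomycin D at 5 µg/mL for seven minutes first, then add emetine at 100 µg/mL for ten more and harvest. That one half-life head start sacrifices about half your intact RNA while enriching molecules already being degraded. Probe both coding-region ends, looking for shortened polysomal species with only 3′ signal. The timing has had little testing, so compare a briefer interval and your current treatment, and keep the best fragment-to-full-length ratio you can comfortably detect.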